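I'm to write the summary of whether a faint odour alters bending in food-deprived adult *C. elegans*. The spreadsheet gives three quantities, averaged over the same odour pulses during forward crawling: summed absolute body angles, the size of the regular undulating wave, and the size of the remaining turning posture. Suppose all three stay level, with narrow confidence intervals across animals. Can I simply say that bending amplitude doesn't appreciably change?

I would distrust a level total on its own. Around DVA calcium peaks in hungry worms crawling forward, it stays nearly flat while undulation rises and turning falls on average.

But I already have both modes, measured over the same events as the total, and each is flat with little uncertainty. Neither has a change for the total to conceal, so the straightforward reading holds. I'll show the three intervals and write that the odour pulses bring no appreciable average change in bending amplitude during forward crawling.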